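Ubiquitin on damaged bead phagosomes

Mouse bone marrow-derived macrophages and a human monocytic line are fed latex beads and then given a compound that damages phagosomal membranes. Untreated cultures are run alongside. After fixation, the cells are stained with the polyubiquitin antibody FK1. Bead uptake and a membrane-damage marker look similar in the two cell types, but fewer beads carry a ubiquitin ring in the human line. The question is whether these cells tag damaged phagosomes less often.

A ring is counted only if it stands out, and FK1 also labels the surrounding cytosol. A brightly stained cell can therefore score falsely low despite equal uptake, equal damage, and consistent replicates.

This possibility is untested for beads, so it must be checked directly. Legionella vacuoles can usually be scored in intact mouse macrophages and U937 cells, with roughly 55–80% of wild-type vacuoles positive. Reports of masking conflict for U937 and remain unconfirmed for Drosophila Kc167.

1. Examine intact cells first. Wild-type Legionella and its translocation-defective dotA mutant supply positive and negative controls. If these are distinct in each cell type, score intact cells.
2. Using identical, unsaturated settings, measure contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation. Ask whether the excess brightness of a mouse ring would show against the human cytosol. A secondary-only control cannot reveal this background, which requires the primary antibody.
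3. If cytosol obscures the positive control, break the cells gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide to inhibit deubiquitinases. Follow breakage by microscopy. Remove nuclei and unbroken cells at low speed, spin the postnuclear supernatant onto coated coverslips, then fix and stain.
4. Handle both cell types identically. Select phagosomes by a membrane marker to exclude bare beads. Score at least 100 per replicate against a threshold set from undamaged phagosomes.
5. Confirm that the low-background cells score similarly before and after isolation and that negatives stay negative.
6. Compare preparations. A gap that closes suggests masking. One that persists calls for examining damage, timing, ubiquitination, and selective loss of fragile phagosomes.

The contrast measure, buffer, and handling checks are general practice rather than a validated protocol. While the positive control is obscured, report that recruitment could not be reliably assessed in intact cells.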